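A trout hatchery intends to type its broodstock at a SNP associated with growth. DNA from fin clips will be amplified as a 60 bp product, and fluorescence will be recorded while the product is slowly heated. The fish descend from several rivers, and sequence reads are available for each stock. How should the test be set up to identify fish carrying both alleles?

Keep known variants out from under both primers, end to end. The reasoning runs as follows.

A heterozygote's curve combines the melting of two matched and two mismatched duplexes. Their proportions depend on each allele's yield, so unequal yields change the shape.

In pummelo, additional heterozygosity even beneath a primer's 5' end can distort that curve. Weaker amplification of the mismatched allele is the likely link, though an extra locus copy remains possible.

Checking only 3' ends therefore leaves a risk in trout too. Replace any assay that repeatedly produces multiple heterozygote shapes.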